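The Xbp1 splicing assay is meant to reveal whether a treatment stresses cells. In MC3T3-E1 bone precursors, however, merely seeding a dish raises the signal for hours, possibly through membrane tension as they spread. Same-day controls are therefore already stressed.

Reporter assays in cotton are meant to reveal normal gene regulation. Yet the bacteria that deliver the reporter also activate wound genes, and strains that give more signal, for reasons unknown, provoke more of this response. Both methods disturb what they were intended to observe.

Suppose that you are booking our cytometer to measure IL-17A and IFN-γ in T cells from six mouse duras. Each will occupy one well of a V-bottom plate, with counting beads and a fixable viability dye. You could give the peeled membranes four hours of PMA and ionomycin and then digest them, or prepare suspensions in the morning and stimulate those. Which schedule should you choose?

The second schedule places an upheaval directly before a test of function, when cells are likely still to be reacting to it. Like seeding or inoculation, digestion probably leaves its mark, here as poorer tolerance of stimulation. You would collect fewer live events and might mistake counting noise for variation among mice.

Replated cells can simply rest overnight, but for dura we recommend stimulating intact tissue before digestion. The reported gain in viability is substantial, though unquantified and from a single laboratory. Incubate for four hours at 37°C with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A. Digest for 30 minutes with collagenase D and DNase I, then pass through a 70 µm filter before staining.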